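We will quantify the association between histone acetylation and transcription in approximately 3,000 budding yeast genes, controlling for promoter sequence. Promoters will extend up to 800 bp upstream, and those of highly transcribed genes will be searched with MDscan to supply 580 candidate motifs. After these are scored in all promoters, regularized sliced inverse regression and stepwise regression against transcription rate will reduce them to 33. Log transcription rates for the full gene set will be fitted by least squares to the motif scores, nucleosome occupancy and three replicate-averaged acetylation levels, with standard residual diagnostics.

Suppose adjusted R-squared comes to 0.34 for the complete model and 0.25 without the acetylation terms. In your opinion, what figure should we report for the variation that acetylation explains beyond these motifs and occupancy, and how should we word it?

Comparing nested regressions measures how much variation the added terms account for after the shared terms have explained what they can. Here both models contain the same 33 motifs and occupancy, and they differ only by three acetylation measurements.

The motifs were discovered and selected using the transcription data they now predict, so they will have captured some noise that adjusted R-squared does not remove. Choosing 33 of 580 candidates across 3,000 genes might inflate the fit by roughly a few percentage points. However, that inflation enters both models and largely cancels on subtraction. To exaggerate the difference, the selection would have to favour acetylation, which played no part in it. If anything, motifs tuned to transcription absorb a little of the variation that acetylation would otherwise explain. The three acetylation terms themselves would add only about 0.001 by chance, and the adjustment already allows for that.

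The figure to report is therefore 0.09, or about 9% of the total variance in log transcription rate. Suitable wording would be: "Adding three histone acetylation measures to a model containing 33 promoter motif scores and nucleosome occupancy increased adjusted R-squared from 0.25 to 0.34. Acetylation was thus associated with an additional 9% of the variance in log transcription rate across approximately 3,000 genes."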